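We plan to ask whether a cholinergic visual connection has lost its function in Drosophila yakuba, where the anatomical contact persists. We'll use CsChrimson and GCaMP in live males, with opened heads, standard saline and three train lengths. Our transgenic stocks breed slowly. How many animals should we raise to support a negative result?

Your count assumes that a quiet output means an absent input, although the cell sits among inputs of both signs. Suppression that recurs in every individual won't average away with larger numbers. In melanogaster, inhibition can conceal a connection across several stimulation patterns. I can only suspect the same in yakuba, but it would make a retained pathway look like an evolutionary loss.

Raise enough to check, with 10-20 experimental males and as many without retinal. If saline gives nothing, bathe both groups for 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, and image the dendrites again in the drugs. Keep spares, because these doses are borrowed. The controls will show how much spontaneous activity disinhibition releases. An unmasked pathway should give light-locked responses only in retinal-fed males, while further silence would still fall short of proving loss.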